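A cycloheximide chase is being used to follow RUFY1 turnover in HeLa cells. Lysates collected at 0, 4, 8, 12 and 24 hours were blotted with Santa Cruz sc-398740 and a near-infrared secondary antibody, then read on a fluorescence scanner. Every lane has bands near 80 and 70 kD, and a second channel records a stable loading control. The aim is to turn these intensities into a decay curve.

Measure the 80 kD band alone at every time point. RUFY1 does have a long isoform near 80 kD and a short one near 70 kD, but the lower band that sc-398740 detects in HeLa survives RUFY1 knockdown and is non-specific.

To see what adding it would do, let L be the starting long-isoform signal, r the fraction remaining, and N the lower band's signal. If N stays constant, the summed signal relative to time zero is:

R = (rL + N) / (L + N)

Writing f = N / (L + N) gives:

R = (1 − f)r + f

The curve therefore levels off at f. If the bands start equally bright, losing half the long isoform looks like losing a quarter. If N also decays, the curve mixes two proteins' lifetimes. A linear detector cannot help, because the error arises when the antibody binds. Recovering r requires leaving N out:

1. Box the 80 kD band, keeping the lower band outside both this box and the background box. If the bands touch, repeat with a longer gel run.
2. For bright bands on a dark field, compute S = area × (band mean − background mean).
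3. Divide S by the same lane's loading signal.
4. Divide that ratio by the mean time-zero ratio on the same membrane to obtain r.
5. Apply identical boxes to control and knockdown lysates, using siRNA against both isoforms. The value should drop steeply. A large remainder suggests poor depletion or unrelated signal in the box.
6. Label the curve "long-isoform RUFY1", since a total requires an antibody validated for both forms.

Evidence for this band assignment is limited to HeLa, and a little short isoform could lie under the lower band. Repeat the knockdown check when changing cell type or antibody lot.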